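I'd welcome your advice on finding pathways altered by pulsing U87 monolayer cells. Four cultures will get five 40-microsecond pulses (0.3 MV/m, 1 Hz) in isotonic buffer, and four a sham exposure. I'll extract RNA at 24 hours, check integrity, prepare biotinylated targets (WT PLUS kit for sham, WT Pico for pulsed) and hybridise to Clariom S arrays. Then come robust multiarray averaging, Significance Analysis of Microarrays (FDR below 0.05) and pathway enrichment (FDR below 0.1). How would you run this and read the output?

An array measures the labelled target made from your RNA, so each intensity reflects both a transcript's abundance and how efficiently the kit copied it. WT PLUS amplifies by linear in vitro transcription. WT Pico, designed for small inputs, uses different priming and adds PCR cycles first. Each favours some sequences over others.

Could the processing create apparent expression changes, then? Ordinarily, amplification bias largely cancels because both groups share it, and random hybridisation noise is handled by replication. Here, though, every sham gets one chemistry and every pulsed sample gets the other. A transcript that Pico copies twice as well will look twofold induced in all four replicates. Such differences could easily match or exceed whatever response remains 24 hours after five brief pulses.

The analysis can't rescue that. Robust multiarray averaging aligns overall intensity distributions but leaves gene-specific bias. Significance Analysis of Microarrays will call the consistent kit differences significant, and the FDR threshold says nothing about their cause. Because related genes often share features such as abundance or GC content, whole pathways may be flagged. Batch correction won't work either, since kit and treatment are the same variable.

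As planned, you would probably get a long, convincing list even if pulsing did nothing, and you couldn't tell which entries were biological.

I'd prepare all eight samples with one kit, from equal RNA inputs, in one batch with randomised processing order. Use PLUS if every sample provides roughly 100 ng, or Pico throughout if the pulsed cultures yield too little. If any targets are already made, remake them from retained RNA so that they match. Your thresholds are then reasonable, and with expressed genes as the enrichment background, you can read the resulting pathways as candidate responses to pulsing and confirm key genes by RT-qPCR.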